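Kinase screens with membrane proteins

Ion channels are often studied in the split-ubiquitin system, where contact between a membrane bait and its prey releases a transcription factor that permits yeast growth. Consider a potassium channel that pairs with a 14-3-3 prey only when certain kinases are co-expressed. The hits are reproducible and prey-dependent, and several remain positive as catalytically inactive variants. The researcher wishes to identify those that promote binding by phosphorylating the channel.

Such growth can arise from phosphorylation, from a kinase physically joining the partners, or from both together. Joining alone may drive the reporter, so rejecting hits whose inactive variants stay positive can discard channel kinases. Treat them as undetermined. In mammalian cells, compare active kinase, equally expressed inactive kinase and empty vector for every hit. Measure the immunoprecipitated channel's phosphoprotein stain relative to total protein, and its capture by immobilized prey relative to input. Pursue kinases whose active form reproducibly raises both above both controls, irrespective of the variant's yeast phenotype.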